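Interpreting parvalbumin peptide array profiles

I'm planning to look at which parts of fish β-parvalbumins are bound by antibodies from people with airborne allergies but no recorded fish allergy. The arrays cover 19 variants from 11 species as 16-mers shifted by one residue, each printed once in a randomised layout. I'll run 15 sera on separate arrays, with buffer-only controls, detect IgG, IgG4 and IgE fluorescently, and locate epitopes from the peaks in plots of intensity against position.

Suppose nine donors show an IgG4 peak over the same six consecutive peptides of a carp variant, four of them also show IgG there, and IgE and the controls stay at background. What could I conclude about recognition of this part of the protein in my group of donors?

Because the 16-mers shift by one residue, a linear epitope appears in several successive peptides, and your six share an 11-residue core. A surface defect could brighten a singly printed spot, but these peptides are scattered across the layout and give the same peak on nine separate arrays, so that explanation fails.

You could conclude that this carp sequence contains a linear epitope commonly recognised in your group, by IgG4 in 9 of 15 donors and also by IgG in four, with no detectable IgE binding. The clean controls exclude binding by the detection reagents alone. This pattern fits ordinary dietary exposure to fish and does not indicate fish allergy.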